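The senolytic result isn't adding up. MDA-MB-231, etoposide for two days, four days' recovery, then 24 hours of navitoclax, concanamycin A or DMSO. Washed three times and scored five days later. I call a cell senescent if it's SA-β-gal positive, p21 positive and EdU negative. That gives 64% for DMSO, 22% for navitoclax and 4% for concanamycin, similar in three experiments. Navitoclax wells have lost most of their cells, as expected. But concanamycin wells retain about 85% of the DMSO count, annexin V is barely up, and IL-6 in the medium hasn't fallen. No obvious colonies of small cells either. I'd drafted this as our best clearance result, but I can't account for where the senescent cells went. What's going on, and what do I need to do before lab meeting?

The senescent cells are most likely still there and have lost their SA-β-gal staining. The stain depends on a lysosomal enzyme, and a one day pulse of bafilomycin can suppress it for at least a week after washout while cells stay large and p21 high. Concanamycin also blocks the V-ATPase, so it probably does the same, though you need to check. Because your definition requires all three markers, losing that one reclassifies the cell.

Your counts already rule out simple clearance. Of every 100 control cells, 64 are senescent, so even if all 15 lost were senescent, you'd still score about 58%. Killing followed by regrowth is a distant second, given the unchanged IL-6 and lack of colonies.

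Before lab meeting, I'd do the following:

1. Rescore your existing images without SA-β-gal, reporting enlarged, p21 positive, EdU negative cells per well. If concanamycin stays close to DMSO, you have your explanation. Many small EdU positive cells would point to regrowth.
2. Plot each marker separately beside total counts and IL-6. Do this for navitoclax too, to confirm that the absolute number of arrested cells fell.
3. If you have spare wells, blot for mature cathepsin D, where a weak band supports lasting lysosomal impairment. Don't use LysoTracker to validate the stain, since it can rebound brightly while SA-β-gal is still absent.
4. Retitle the slide "Concanamycin reduces SA-β-gal staining with little cell loss" and drop the clearance claim.

For the next run, keep SA-β-gal out of the definition and record it separately. Stain before the drug, at washout and on days 2, 5 and 10, adding lamin B1 and a 24 hour EdU label. Blue returning in the same large, arrested cells would confirm the explanation, but it may not return by day 10. If etoposide makes many cells polyploid, count cells above 4C per well by propidium iodide as a cross-check. Image fixed fields with a death dye from drug addition onward, since washing removes dead cells and late annexin V misses early killing. Include proliferating cells at the same doses, because a senolytic claim needs selectivity.

If it remains ambiguous, replate equal numbers of viable cells for a 10 to 14 day colony assay to test for escape. Use absolute surviving cell numbers as your main clearance readout from now on, especially for drugs that act on lysosomes.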